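Preparing a specimen usually means losing some of it, and the lost part is often unlike the rest. What remains then misleads about both amount and composition.

Consider a retina flattened for microscopy. Dissection removes some of its rim, where cells are sparse. Even flawless counting then gives too few cells in total and too many per square millimetre. The error enters before the measurement, so a better microscope cannot help.

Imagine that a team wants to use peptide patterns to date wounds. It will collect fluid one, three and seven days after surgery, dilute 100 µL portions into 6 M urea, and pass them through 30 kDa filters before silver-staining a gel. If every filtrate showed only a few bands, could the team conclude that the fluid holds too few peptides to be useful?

That conclusion would stretch from a processed fraction to the whole specimen, which is unsafe whenever processing favours some constituents. Filtration is this experiment's dissection, and the missing rim is probably a population of peptides clinging to retained proteins or the membrane. The gel would understate variety, and the team might abandon a workable idea. Retinas can be compared within a region that all of them retain, but restricting attention to surviving bands would not answer a question about richness.

The team needs to extract again. Wound fluid filtered in urea alone gives few bands and also fewer identifications by mass spectrometry. Adding 0.05% RapiGest surfactant or 0.1% trifluoroacetic acid improves both. Divide one sample among plain urea and the two supplemented buffers, incubate for 30 minutes, and filter. A fuller pattern with either additive shows that extraction was the limit. Until then, report the bands only as what urea recovered.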